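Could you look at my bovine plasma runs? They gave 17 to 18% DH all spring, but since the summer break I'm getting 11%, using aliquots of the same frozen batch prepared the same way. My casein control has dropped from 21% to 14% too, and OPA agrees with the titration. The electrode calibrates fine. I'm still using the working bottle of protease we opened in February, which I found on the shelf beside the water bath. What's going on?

Your protease has almost certainly lost activity. Both substrates have dropped by about a third, which points to something they share, and the OPA agreement rules out a titration error. Months on a shelf beside a water bath would explain it, because proteases slowly denature and digest themselves when kept warm.

To confirm it, run casein with the February bottle and with a fresh or properly refrigerated one, side by side at the same dose. Compare base uptake over the first ten minutes as well as final DH, since initial rate is the better measure of activity. If the fresh enzyme gives about 21%, discard the old bottle, and your plasma should return to 17 to 18%. I wouldn't compensate by adding more, because the activity loss may be much larger than the DH drop suggests and will continue.

If both bottles come out low, check the temperature inside the reaction vessel with a separate thermometer, in case the bath was reset over the break. Then weigh what your enzyme pipette delivers.

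Keep the replacement at 4 °C, take out small working aliquots, and record its initial rate on casein so you can spot drift monthly. Repeat any runs since the break that you need to compare with spring, as those hydrolysates will have different peptide profiles.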